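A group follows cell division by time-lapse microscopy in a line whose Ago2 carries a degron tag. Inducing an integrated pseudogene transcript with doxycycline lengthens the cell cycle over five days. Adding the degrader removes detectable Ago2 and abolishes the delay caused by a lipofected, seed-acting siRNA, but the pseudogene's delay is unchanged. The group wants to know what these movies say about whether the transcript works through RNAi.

The siRNA arrived as a single dose, whereas the pseudogene is transcribed continuously. To see why this matters, consider what produces a delay.

For either RNA, delay can come from Ago2, from other Argonautes, or from a process outside RNAi. The second source exists because seed pairing represses targets without cleavage. Degrading Ago2 leaves roughly this:

Remaining delay = delay through other Argonautes + delay outside RNAi.

The siRNA shows that the first term is negligible for that lipofected duplex. It need not be negligible for an expressed RNA, possibly because steady production favors loading into other Argonautes, although that is unproven.

Testing this term requires known seed activity supplied by transcription. Integrate two or more inducible seed-acting shRNAs and a scrambled hairpin, match selection and doxycycline timing, and verify expression. Calculate each delay against its own negative control, separately with and without degrader.

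If the hairpin delays vanish and the pseudogene's remains, the movies argue against RNAi. If they survive, either term could explain the pseudogene. Evidence across laboratories is mixed, so measure this in the degron line itself.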